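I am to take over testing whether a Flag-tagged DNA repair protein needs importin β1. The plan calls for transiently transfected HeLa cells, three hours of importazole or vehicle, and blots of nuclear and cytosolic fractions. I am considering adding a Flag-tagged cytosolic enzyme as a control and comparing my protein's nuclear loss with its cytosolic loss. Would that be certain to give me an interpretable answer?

The protein comes from a transient transfection, and in HeLa cells importazole can then weaken both bands. Without my additions, I could mistake a general decline for blocked import, or abandon a good experiment because the cytosol gains nothing.

Still, the answer is no. The enzyme may not track my protein, and comparing losses cancels only a uniform decline. Labs also get different results for total abundance, so I need to measure it myself.

I will blot both constructs in whole lysate against a total-protein stain and count viable cells. If either measure drops sharply, I will first try gentler treatment. Across three independent experiments, I will normalize nuclear Flag to lamin A and cytosolic Flag to GAPDH, then divide the nuclear drug-to-vehicle ratio by the cytosolic one. The nuclear band must be clearly above background.

If my protein's total rises or diverges from the enzyme's, I will normalize to its own total and confirm by imaging. If they fall together, I will claim impaired import only with a quotient consistently below one and no similar nuclear loss for the enzyme.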